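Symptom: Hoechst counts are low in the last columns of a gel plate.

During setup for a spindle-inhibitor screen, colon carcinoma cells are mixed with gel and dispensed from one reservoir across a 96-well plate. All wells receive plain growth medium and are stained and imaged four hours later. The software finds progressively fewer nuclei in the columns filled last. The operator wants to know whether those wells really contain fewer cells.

Interpretation: Take the counts as cell numbers. Low nuclear counts can mislead after a treatment that disturbs mitosis or nuclear integrity, because cells may persist with fragmented or undetectable nuclei. Such samples need counting by cell body. This plate has received only growth medium, so that cause is absent and standard nuclear segmentation is appropriate.

Likely cause: A trend that follows filling order points to uneven delivery. Cells may have settled in the reservoir, or the gel may have begun to set during dispensing.

Remedy: Check the focus and detection outlines in a few early and late wells, and confirm that the same volume was imaged in each. Plot nuclei per imaged volume against dispensing order. Prepare another plate, gently remixing the suspension between columns, shortening the dispensing time, and holding the gel at its recommended handling temperature. If the trend persists, reverse the filling direction. A gradient that reverses with it implicates dispensing. Continue using the existing nuclear count to judge when seeding is even.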